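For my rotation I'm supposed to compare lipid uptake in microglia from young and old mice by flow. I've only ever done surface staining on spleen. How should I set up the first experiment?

Start with a pilot on two young mice to get the isolation and uptake working before using any old ones. Ask which lipid your lab means, since fatty acids, lipoproteins and myelin enter by different routes. I'd default to BODIPY FL C16 for fatty acids, while DiI-LDL suits lipoproteins and pHrodo-labelled myelin suits phagocytosis. BODIPY 493/503 measures stored lipid.

- Perfuse with cold PBS, Dounce the brain gently in cold HBSS and filter at 70 µm. Staying cold limits activation.
- Remove myelin by spinning in 30% isotonic Percoll at about 700 g for 20 minutes with the brake off. Discard the top layer and wash the pellet. Expect roughly 100,000 to 300,000 microglia per brain, with a much smaller pellet than spleen.
- Incubate about 20,000 microglia per tube with 1 µM probe in serum-free medium containing 0.1% fatty acid-free BSA. Try 5, 15 and 30 minutes at 37°C, then stop with two ice-cold washes containing 0.5% BSA.
- Fc block and stain on ice for CD11b, CD45 and viability, adding P2RY12 if available. Run unfixed, gating live, single, CD11b-positive, CD45-intermediate cells. CD45 rises with age, so leave some room.
- Include a no-probe tube, a probe tube kept on ice to estimate binding, and probe-only cells for compensation.

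The big trap is that old microglia contain autofluorescent lipofuscin, which can masquerade as uptake. Every mouse needs its own antibody-stained, no-probe control, whose median you subtract from the probe median. Use bright violet or far-red antibody dyes, and switch to a far-red labelled cargo if background overwhelms the probe.

For the comparison, choose a time when uptake is still rising and start with five or six sex-matched mice per group, at about 3 and 18 to 24 months. Process both ages together each day, keep cell numbers and settings constant, and treat each mouse as one replicate. If yields are poor, try a short enzymatic digest for both groups.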